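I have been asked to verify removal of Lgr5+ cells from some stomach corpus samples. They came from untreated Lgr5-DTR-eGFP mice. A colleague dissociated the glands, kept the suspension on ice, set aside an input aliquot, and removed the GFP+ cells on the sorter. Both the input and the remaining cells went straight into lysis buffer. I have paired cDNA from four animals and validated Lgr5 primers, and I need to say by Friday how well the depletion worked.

Could the remaining cells have made enough extra Lgr5 to hide the loss? I would worry about that after several days of diphtheria toxin in a living mouse. Chief cell death raises stromal Rspo3, and survivors apparently induce Lgr5 until the bulk signal can look normal. I would then count cells stained for gastric intrinsic factor. Support for that effect is thin and differs between labs, so I would check staining against qPCR in any future dosed cohort.

These animals were untreated, though, and the cells were removed on a sorter just before lysis. The remainder never spent time in an injured niche. Lgr5 qPCR should answer the question directly.

I will run Lgr5 and a stable reference gene on each pair, with the usual negative controls. For each sample, ΔCt is the Lgr5 Ct minus the reference Ct, and ΔΔCt is the depleted sample's ΔCt minus its input's. I will report 2^(−ΔΔCt) per animal as the relative signal remaining. A large drop supports a successful sort, while little change sends me back to the gates.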